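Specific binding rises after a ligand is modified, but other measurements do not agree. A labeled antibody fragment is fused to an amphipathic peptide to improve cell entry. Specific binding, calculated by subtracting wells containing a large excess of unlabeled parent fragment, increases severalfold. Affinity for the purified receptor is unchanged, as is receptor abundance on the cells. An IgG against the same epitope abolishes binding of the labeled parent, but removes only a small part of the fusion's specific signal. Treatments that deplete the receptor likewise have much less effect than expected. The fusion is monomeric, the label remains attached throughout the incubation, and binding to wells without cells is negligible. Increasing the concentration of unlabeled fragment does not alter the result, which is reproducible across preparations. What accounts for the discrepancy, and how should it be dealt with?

Most likely, excess parent is also blocking some of the fusion's nonspecific binding to cells, so the subtraction counts it as specific. The IgG and depletion results both say that most of the extra signal is independent of the receptor. Neither cell-free wells nor a competitor plateau can reveal this.

The mechanism is uncertain, but my best bet is that the peptide stabilizes a weak secondary interaction between the fragment and the cell surface, which excess fragment competes for but the IgG does not. Alternatively, concentrated parent may sequester the peptide in solution, or its buffer may interfere.

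To separate these, compare parent, a nonbinding fragment with the same framework, and matched buffer as competitors on receptor-positive and knockout cells. Displacement on knockouts confirms the artifact. Competition by parent alone suggests cross-reactivity through its binding site, while competition by both fragments suggests a framework interaction or sequestration. Check the latter by fluorescence anisotropy or another solution binding assay. Work at your usual assay temperature as well as at 4°C, which limits uptake but may also change the artifact, and include a labeled nonbinding fusion.

Estimate specific binding as the drop caused by parent on positive cells minus the drop on equal numbers of knockout cells. This assumes similar backgrounds, so check that the two blocked values agree and that the estimate matches the IgG-blockable signal. Don't report the increase as improved targeting. If selective delivery matters, reduce the peptide's hydrophobicity or positive charge.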